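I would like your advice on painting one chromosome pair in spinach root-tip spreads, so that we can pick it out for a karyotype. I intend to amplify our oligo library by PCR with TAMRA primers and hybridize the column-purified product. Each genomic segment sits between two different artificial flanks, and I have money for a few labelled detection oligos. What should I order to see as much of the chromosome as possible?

Order four secondaries, labelled at both ends: both flank sequences and both reverse complements. Your PCR product has two strands, so one secondary per flank leaves two binding sequences unused. On cucumber chromosomes, four paint more brightly than two despite some annealing in solution, and about as well as single-stranded probes with two. Spinach is untested, so take this as your starting point. On the first run, image a sparse probe at identical exposure with two, double-dose two and four, beside a secondaries-only slide. Expect four to give the best signal over background, and on that result keep co-hybridizing all four with the double-stranded probe.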